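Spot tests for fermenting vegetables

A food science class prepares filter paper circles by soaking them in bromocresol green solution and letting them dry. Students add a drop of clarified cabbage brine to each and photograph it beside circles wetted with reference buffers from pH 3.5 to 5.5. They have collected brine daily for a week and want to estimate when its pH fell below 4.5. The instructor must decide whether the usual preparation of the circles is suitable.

The usual preparation is suitable. When bromocresol green is dried with buffer on paper to measure protein, the conventional pH can be too acidic, and starting about one unit higher can steepen the calibration two- to threefold. Here the quantity sought is the brine's own pH. There is no protein calibration to improve, and adding buffer would obscure the very acidity being measured. Leave the circles unbuffered, photograph samples and references under the same light after the same delay, and interpolate between reference colours. Confirm borderline samples with a pH meter.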